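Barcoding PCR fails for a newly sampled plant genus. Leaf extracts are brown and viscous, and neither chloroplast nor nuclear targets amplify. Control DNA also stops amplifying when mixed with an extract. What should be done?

The extracts contain PCR inhibitors, since they also stop your control DNA amplifying. The brown colour suggests oxidised polyphenols, and the viscosity suggests polysaccharides.

Try 1:10, 1:50 and 1:100 dilutions first, with BSA at 0.4 µg/µl in the reaction. Spike a duplicate of each with control DNA to see where inhibition disappears.

If that fails, re-extract about 20 mg of young, silica-dried leaf. Wash the ground tissue in sorbitol buffer until the supernatant is no longer slimy, then use 2% CTAB with 1.4 M NaCl, 2% PVP and fresh 1% mercaptoethanol. Extract twice with chloroform in a fume hood, and precipitate at room temperature to limit polysaccharide carryover.

For stubborn or irreplaceable extracts, use an inhibitor removal column and an inhibitor-tolerant polymerase, testing a short chloroplast target first.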